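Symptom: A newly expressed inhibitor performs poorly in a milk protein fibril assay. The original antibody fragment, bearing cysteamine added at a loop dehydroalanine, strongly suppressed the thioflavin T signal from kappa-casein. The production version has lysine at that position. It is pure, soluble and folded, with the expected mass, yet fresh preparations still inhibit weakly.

Likely cause: The improvement may belong only to the chemically prepared fragment. That material contains both mirror configurations of the modified residue, whereas expressed lysine is entirely L. The reactions may also have shifted the loop. Ordinary quality checks miss both possibilities, and further purification of the mutant would fix neither.

Check: Dilute the unmodified parent, the cysteamine fragment and the lysine version in parallel against one casein stock. Include a portion of the lysine version subjected to the entire modification procedure. If this portion gains activity, investigate the treatment. If both lysine samples stay weak while the adduct works, the substitution has failed to carry the benefit.

Remedy: Return to the cysteine precursor. Reduce and desalt it, then incubate 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of cysteamine for about an hour, following conversion by LC-MS. Test each lot for inhibition.

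Limits: This behavior is thinly documented, and weak lysine activity does not prove that the D form is responsible.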